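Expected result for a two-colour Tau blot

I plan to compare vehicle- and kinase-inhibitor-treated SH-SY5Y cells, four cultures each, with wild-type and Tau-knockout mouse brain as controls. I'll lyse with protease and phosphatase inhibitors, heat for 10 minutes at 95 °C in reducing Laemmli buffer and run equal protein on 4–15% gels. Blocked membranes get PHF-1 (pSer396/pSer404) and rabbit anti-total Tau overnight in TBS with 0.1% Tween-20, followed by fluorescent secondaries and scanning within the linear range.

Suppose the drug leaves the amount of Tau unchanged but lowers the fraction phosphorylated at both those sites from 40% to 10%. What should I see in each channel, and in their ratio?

I'll start with what each antibody counts. PHF-1 reports Tau carrying the phosphorylated epitope, while the rabbit antibody should report Tau regardless of phosphorylation. With the amount of Tau constant, the first signal should scale as 10 divided by 40 and the second should stay put.

Could PHF-1 also bind the unphosphorylated sequence? The knockout brain wouldn't tell me, since it lacks both forms. If unmodified Tau gave 1% of the signal per molecule, my treated-to-vehicle ratio would move from 0.25 to about 0.27, and it would take 10% cross-reactivity to reach about 0.41. PHF-1 is well established as strongly phosphorylation-dependent, so I expect little distortion. The phosphatase inhibitors and prompt denaturation should preserve the difference.

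I also wonder whether the two antibodies could obstruct each other, making total Tau seem to rise as phosphorylation falls. That would need a total Tau antibody directed mainly at the same C-terminal stretch. It is unlikely with a typical broadly reactive antibody, and the datasheet epitope should settle it.

Finally, PHF-1 is a mouse antibody, so its secondary may detect endogenous IgG heavy chain near 50 kDa in both mouse brain lanes. I wouldn't read such a band in the knockout as failed specificity without a secondary-only comparison. It doesn't affect the human SH-SY5Y lanes, where the measurement is made.

So I expect the PHF-1 signal to fall to about a quarter of vehicle, the integrated total Tau signal to stay unchanged, and their ratio to fall by about 75%. Total Tau may run slightly faster or as a tighter band, so I would integrate the whole cluster. The raw ratios won't be 0.40 and 0.10, because the channels have different sensitivities, but normalised to vehicle they should read about 1 and 0.25.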